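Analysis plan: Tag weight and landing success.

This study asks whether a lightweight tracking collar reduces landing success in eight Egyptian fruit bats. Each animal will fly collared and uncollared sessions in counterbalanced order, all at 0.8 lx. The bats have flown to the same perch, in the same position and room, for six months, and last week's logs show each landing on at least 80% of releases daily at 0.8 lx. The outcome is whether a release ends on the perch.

Dim lighting can depress success when bats have yet to learn a perch's location, and such animals should first be trained in a lit room. These bats already know the location and meet criterion at the test level, so sessions will proceed at 0.8 lx without further training.

For each bat, we will subtract uncollared from collared success, counting landings after repeated approaches. We will report the mean difference with a 95% paired t interval, treating the bat as the unit, and interpret it as the collar's effect.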